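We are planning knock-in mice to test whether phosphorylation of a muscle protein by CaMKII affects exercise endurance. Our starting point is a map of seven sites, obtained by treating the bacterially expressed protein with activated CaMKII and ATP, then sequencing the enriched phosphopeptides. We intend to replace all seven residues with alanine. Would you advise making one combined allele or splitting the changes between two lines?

I would postpone that choice until you know which residues CaMKII modifies. Some of the seven may be detectable in your recombinant protein anyway, and mutating them could produce a phenotype unrelated to the kinase. How often this happens is unsettled across laboratories, so find out with your material.

Split one substrate batch into at least three complete reactions and three containing ATP and all other components except CaMKII. You need the repeats because trace sites are picked up erratically. Carry every tube through the same digest, enrichment and analysis, with blanks between injections.

Record how often each site appears in each group. Then measure its peak area in every file, identified or not, relative to a standard added before digestion. Retain a residue only when its increase over the controls is consistent and exceeds replicate variation.

Test the survivors by radiolabelling wild-type and alanine-substituted proteins, including substrate-only and kinase-only tubes. Check poorly covered regions independently for missed targets, and seek evidence in muscle cells. Design your alleles around the sites that remain.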